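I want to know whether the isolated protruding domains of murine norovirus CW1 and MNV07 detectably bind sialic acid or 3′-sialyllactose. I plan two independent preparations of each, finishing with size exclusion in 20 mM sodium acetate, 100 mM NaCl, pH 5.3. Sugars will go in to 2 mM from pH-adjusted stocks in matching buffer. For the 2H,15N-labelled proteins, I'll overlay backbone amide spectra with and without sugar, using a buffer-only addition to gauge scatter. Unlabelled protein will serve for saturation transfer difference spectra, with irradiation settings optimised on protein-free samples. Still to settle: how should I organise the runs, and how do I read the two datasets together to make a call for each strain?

The main limit on your design is occupancy. At 2 mM sugar, a site with a Kd of 2 mM is about half occupied, one at 10 mM about 17%, and one at 50 mM about 4%. Amide shifts should reveal the first and probably the second, so very weak binding limits the wording of a negative without undermining your question.

False positives could come from small pH changes, since acidic side chains and histidines can titrate near 5.3, or from direct irradiation of the sugar. Your matched stocks, buffer addition and protein-free optimisation should keep both small. Just confirm the final pH and keep protein concentration matched, so that any monomer-dimer equilibrium stays put.

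For each preparation, I would split the labelled protein, record both baselines, and add sugar to one half and equal volumes of buffer to the other, at perhaps 0.5, 1 and 2 mM. Use separate samples for each sugar and compare intensities as well as positions. Finishing with glycochenodeoxycholate, a known ligand, would show that the protein is binding-competent. For STD, use roughly 20 to 40 µM protein with 2 mM sugar and about two seconds of saturation, alongside sugar-only and protein-only samples at identical settings.

Call binding for a strain and sugar when both preparations show a consistent subset of amides changing with dose beyond the buffer scatter, together with STD above the controls. Amide changes alone can still mean binding, particularly if exchange is too slow for STD. STD alone suggests very weak or nonspecific contact, and would need competition or a higher titration before you accepted it. If both are negative and the control ligand works, report no detectable binding by that isolated P domain at up to 2 mM sugar and pH 5.3, leaving multivalent binding by virions open.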